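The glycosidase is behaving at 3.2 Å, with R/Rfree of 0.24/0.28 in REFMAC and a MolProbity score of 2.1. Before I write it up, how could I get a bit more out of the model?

Those are already good numbers for 3.2 Å, so expect modest gains. I'd run it through PDB-REDO first, which tunes the weights and B-factor model and often fixes rotamers and peptide flips.

If you aren't already using them, try TLS per domain, local NCS restraints if you have multiple copies, and ProSMART restraints from a close high-resolution homologue (40 cycles, then 20 with jelly body at sigma 0.01 instead, to relax the model into the data). Add them one at a time with the same free set, keeping whatever improves Rfree or geometry. If riding hydrogens are on, try MAKE HYDROGEN NO, since they often cost about half a point of Rfree in REFMAC at this resolution. That may vary with the version, and they can relieve clashes, so compare both scores with and without them.

Next, see what is driving the MolProbity score. Clashes and rotamers usually offer the easiest gains, and an afternoon in ISOLDE, or Coot with a sharpened map, can often bring it below 2. Follow that with a short refinement. Don't force a well-supported active-site outlier into line, because glycosidases can have real strained residues and non-proline cis peptides.

If you have bound sugars or N-glycans, check their anomers, linkages and ring conformations with Privateer. Keep pyranoses restrained to their expected chairs, since 3.2 Å density can rarely establish a distortion, even in the -1 subsite. Make a polder or omit map for any ligand you plan to discuss.

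Should CC1/2 still be well above 0.3 in the outer shell, reprocess a little further and test the extra data by paired refinement. Otherwise, once a round changes nothing you'd say in the paper, get the wwPDB validation report and write it up.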